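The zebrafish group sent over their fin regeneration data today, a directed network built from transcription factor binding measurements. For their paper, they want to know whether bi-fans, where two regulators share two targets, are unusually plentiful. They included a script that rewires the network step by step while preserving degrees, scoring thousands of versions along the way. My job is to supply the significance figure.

One execution won't justify a figure. Successive rewirings resemble each other, and a long run can explore too narrowly, producing confidence that vanishes on repetition. I need at least four separately seeded runs, with their bi-fan distributions overlaid. Should centres, widths or conclusions differ, I'll rewire more before and between samples, and tell the group it's unsettled if that fails.

Also, what does the script score? Bi-fans as a fraction of connected four-node subgraphs can look enriched even when their number isn't. "Plentiful" means number, so that's my primary test, with the fraction labelled separately.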